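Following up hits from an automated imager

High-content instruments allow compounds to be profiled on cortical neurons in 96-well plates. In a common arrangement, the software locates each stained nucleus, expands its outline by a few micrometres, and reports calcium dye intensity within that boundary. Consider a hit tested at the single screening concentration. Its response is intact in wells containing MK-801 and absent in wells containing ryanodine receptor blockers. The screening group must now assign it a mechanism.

An outline grown from the nucleus samples the soma, where ryanodine-sensitive stores are plentiful. It omits the dendrites, where NMDA receptors concentrate. This inhibitor pattern can therefore coexist with considerable NMDA receptor influx. Changing the sampled area and assaying entry independently matter more than adding replicate wells.

1. Lay out vehicle and a concentration series under four conditions: unblocked, 0.5 µM MK-801, store blockade, and both treatments. For stores, try 200 µM ryanodine with 2.5 µM bastadin 12, since ryanodine alone sometimes fails. Verify that the MK-801 inhibits a glutamate response. Extend the series upward, as somatic sensitivity may emerge only there.

2. Acquire planes containing neurites. Apply fixed segmentation rules to baseline images to obtain soma, neurite and total cellular masks. The neurite mask is essential because bright somata can dominate the total. Confirm an NMDA response in all three.

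3. Subtract background and compute (F − F₀)/F₀, using each mask's baseline as F₀. Inspect roughly one and five minutes, since inhibition may be clearer on the plateau.

4. Repeat the treatments in sister wells, adding ⁴⁵Ca with the compound for ten minutes. Wash with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Whole-well fluorescence is only supporting evidence because of drift and poor sensitivity.

5. For each readout, calculate fractional block = 1 − (compound with blocker − blocker alone)/(compound − vehicle). Matched controls matter because MK-801 can halve resting uptake, while store blockers can raise it by more than half. Do not merge fluorescence and uptake into source percentages, as they measure different quantities.

Evoked uptake prevented by MK-801 indicates direct or indirect NMDA receptor involvement, whatever the somata show. If it persists under store blockade, it probably does not require release. The evidence for these effect sizes is narrow and the dendritic location is inferred, so use your own controls and neurite traces to check them, and retain the uptake assay.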